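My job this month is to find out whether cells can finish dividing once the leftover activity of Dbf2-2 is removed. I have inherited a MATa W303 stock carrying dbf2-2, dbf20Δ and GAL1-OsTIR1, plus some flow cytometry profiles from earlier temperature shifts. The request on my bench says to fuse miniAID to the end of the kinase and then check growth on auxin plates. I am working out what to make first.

I will put in CDC14-TAB6-1 first, sequence it, and then tag with 3×miniAID at 25°C. Going straight to tagging would kill this strain even without induction, whether I used three repeats or one, because its only Dbf2-type kinase is already feeble. The dominant bypass frees Cdc14 enough to restore growth, yet galactose with auxin still stops proliferation. I will confirm that by spotting at 30°C, with the bypass in every control. Since depleted cells may rebud, my conclusions about division must be limited to this background.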